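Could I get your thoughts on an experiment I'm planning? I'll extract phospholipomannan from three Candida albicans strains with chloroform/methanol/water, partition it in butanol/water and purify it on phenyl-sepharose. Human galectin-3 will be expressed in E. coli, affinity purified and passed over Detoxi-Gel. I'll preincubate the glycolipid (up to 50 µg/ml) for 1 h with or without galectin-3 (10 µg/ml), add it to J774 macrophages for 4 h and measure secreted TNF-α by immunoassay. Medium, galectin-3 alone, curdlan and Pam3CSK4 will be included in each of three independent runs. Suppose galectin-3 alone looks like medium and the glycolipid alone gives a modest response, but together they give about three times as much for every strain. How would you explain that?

My first thought is that this is more than additivity, since galectin-3 does nothing alone. Phospholipomannan carries β-1,2-linked mannosides, which galectin-3 can bind, and stimulates macrophages largely through TLR2, so there is a natural route to cooperation.

What does this kind of experiment assume, though? Mixing a ligand with a protein and comparing doses works most simply for soluble, monomeric ligands. This one is an amphiphile that probably forms aggregates, with much of its lipid buried. Taking its mass as roughly 4 kDa, the top dose is about 12 µM against 0.4 µM lectin. That is too little for one-to-one carriage of most of the glycolipid, but ample to coat, rearrange or tether aggregates to cells. A threefold gain could therefore reflect better presentation without any separate galectin signal.

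Then I wonder about endotoxin. Detoxi-Gel suits soluble proteins that readily give up their LPS, whereas galectin-3 binds it. Still, the silent lectin-only wells argue against substantial carryover. The glycolipid is less well controlled, because LPS could follow it through hydrophobic purification, and galectin-3 can enhance responses to LPS. Roughly 1 ng/ml, only 0.002% of the top dose, could matter. Yeast makes no LPS, however, so it would have to enter through reagents or handling, at similar levels in all three preparations. Shared reagents make that possible, but shared mannosides explain the consistency more simply.

My likeliest explanation is therefore that galectin-3 binds the glycolipid and presents it more effectively to macrophage receptors, probably TLR2. To establish that, I would run a yeast-free mock extract with and without galectin-3, and compare TLR2 blockade with TLR4 inhibition. I would also test lactose against sucrose, and galectin-3 with a submaximal dose of Pam3CSK4. Enhancement that is lactose-sensitive, TLR2-dependent and absent with both mock extract and Pam3CSK4 would support glycan-specific presentation over contamination or general priming.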